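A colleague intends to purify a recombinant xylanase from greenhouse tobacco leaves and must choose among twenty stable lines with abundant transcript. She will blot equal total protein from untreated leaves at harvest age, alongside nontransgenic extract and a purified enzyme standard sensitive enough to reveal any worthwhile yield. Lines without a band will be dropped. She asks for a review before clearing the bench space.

Her selection rule is sound. A blank leaf blot can mislead when the question is whether a plant makes a protein at all, as with HA-tagged PLATZ1 in wheat, which is undetectable in expanded seedling leaves but shows up in young stems. Here, however, accumulation in untreated, harvest-age leaves is the very trait being selected. Finding enzyme in another organ, or after blocking the proteasome, would add nothing to her yield. She should drop the blank lines wherever the controls work and take the strongest producers on to activity assays.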